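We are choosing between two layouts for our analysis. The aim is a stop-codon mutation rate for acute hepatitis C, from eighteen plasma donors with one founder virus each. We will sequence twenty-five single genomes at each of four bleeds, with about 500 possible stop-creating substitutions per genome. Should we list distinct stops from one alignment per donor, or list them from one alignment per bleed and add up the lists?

The layouts differ only when something appears in the same population on more than one date. When a particular change is very unlikely to arise twice, its reappearance usually means that its carriers have survived. Starting a fresh list on each date turns that survival into extra mutations.

Although stops are often assumed to be lethal, hepatitis C genomes carrying them can persist, probably through proteins made by intact genomes in the same cell. A stop found at three bleeds would enter your summed lists three times and push the rate upward.

Would pooling hide real recurrences? At a rate of 0.00003, the expected number of chance matching pairs per donor is 500 × (100 × 99/2) × (0.00003/3)², or about 0.00025. You would lose practically nothing, provided that sites mutate at similar rates.

Use one alignment per donor, keeping the dates as labels. Test that proviso first by looking for excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. Such hotspots need their own rate, and their repeats should stay separate unless there is evidence of common descent.

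Everywhere else, count each position and substitution once per donor to obtain N. Sum the corresponding stop-creating opportunities over all genomes, identical or not, for T. Give 3N/T with an exact interval, and report the repeated stops and the uncollapsed figure too.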